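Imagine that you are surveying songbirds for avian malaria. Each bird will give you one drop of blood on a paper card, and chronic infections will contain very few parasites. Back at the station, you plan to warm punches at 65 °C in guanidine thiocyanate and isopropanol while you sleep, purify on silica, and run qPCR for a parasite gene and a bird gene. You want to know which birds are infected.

Ask yourselves what the bird gene proves. It shows that you recovered amplifiable bird DNA, and parasite DNA need not follow along. With scarce Plasmodium falciparum in human blood spots, overnight lysis under these conditions improves the actin signal and leaves the parasite undetectable. One hour gives a clear parasite signal. So the longer incubation produces a wrong answer with a better-looking control.

That finding comes from one cultured strain in laboratory-made spots, and the mechanism remains open. For birds, treat it as a risk to check.

Begin with 3 M guanidine thiocyanate and 16.7% isopropanol by volume, heat for one hour at 65 °C, and purify directly. Put a weakly infected spot and a blank through every batch, and distrust the negatives whenever the infected spot fails.

If you want the overnight schedule, compare three matched weak spots at each duration, plus blanks, in your own tubes, timed to finish together. A lost or clearly later parasite signal reveals loss, though not its cause. Until overnight lysis proves no worse in your final assay, lyse for one hour.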